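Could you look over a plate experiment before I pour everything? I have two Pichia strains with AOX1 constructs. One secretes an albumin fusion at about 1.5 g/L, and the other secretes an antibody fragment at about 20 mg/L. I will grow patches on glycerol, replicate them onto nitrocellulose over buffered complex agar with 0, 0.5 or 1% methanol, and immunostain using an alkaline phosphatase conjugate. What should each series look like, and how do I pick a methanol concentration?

On these membranes, a strong secretor can stain as darkly without added methanol as it does with 1%. The likely reason is that AOX1 becomes partly derepressed off glycerol, the nitrocellulose collects protein for hours, and the enzyme reaction reaches its visible ceiling. Expect your albumin fusion to be dark throughout. Only the antibody fragment is likely to show a gradient, at roughly 0.05–0.2%, which your current doses skip.

1. Pour plates with 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol. Replicate both producers across the series, with an empty-vector strain on every membrane.
2. Incubate the 0% plates away from the others so that methanol vapor cannot reach them.
3. Wash all cells off before immunostaining, since their own phosphatases convert NBT/BCIP.
4. Give all membranes for one antigen the same development time, but time the two antigens independently. Color may appear within 30 seconds.
5. Judge background from the empty vector. If it stains along with the fusion, suspect residual phosphatase or nonspecific antibody binding.
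6. Pick the dose for the fragment from its own response. Around 0.2–0.3% is a reasonable first guess.
7. If you need a dose response for the fusion, measure diluted culture supernatants. Extra low-methanol plates cannot help once zero is saturated. A shorter incubation or a repressing glucose plate might give contrast, but pilot either one first.
8. Before calling any two dark patches equal, grow cultures to matched density and compare serial dilutions of their supernatants by Western blot.

The expectation of full staining at zero rests on limited visual evidence, with vapor not excluded, so your isolated plates are a useful check. Do not carry it over to liquid yields, minimal media or plates with a repressing carbon source.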